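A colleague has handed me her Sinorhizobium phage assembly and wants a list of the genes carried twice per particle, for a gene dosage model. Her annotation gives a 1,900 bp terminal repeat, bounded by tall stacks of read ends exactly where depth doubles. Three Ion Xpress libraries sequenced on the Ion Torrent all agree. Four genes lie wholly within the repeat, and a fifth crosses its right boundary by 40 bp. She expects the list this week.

That 40 bp overhang is smaller than the distance by which this library type can miss a terminus. An end can lie around 75 bp beyond a sharp stack, which would give gene five two complete copies.

The matching depth step cannot reassure me, since absent terminal DNA would move it too. All three preparations could share that loss, and a correct left end would not vouch for the right. Nor can I just extend the repeat by 75 bp, because the figure is weakly established and is no ceiling.

I need run-off traces from her virion DNA. I will place outward-facing Sanger primers in the repeat, 150–250 bp from each annotated boundary, and read far past both. In each trace, I will look for a roughly halved signal with an untemplated A and take the base just before it. Then I can recompute the repeat and recount its genes.

This week's list will show four duplicated genes and one unresolved, with approximate boundaries and 1,900 bp as a likely minimum.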